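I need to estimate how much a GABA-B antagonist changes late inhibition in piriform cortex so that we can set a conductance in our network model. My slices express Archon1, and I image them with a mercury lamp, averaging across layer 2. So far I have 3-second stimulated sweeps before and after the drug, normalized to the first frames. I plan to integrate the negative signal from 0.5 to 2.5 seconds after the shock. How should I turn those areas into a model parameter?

Those areas may mostly measure fading. Although Archon1 is stable in single cells under lasers, lamp-lit tissue recordings can sink by several percent in seconds, which your integral would count as inhibition. That estimate is tentative, so check your slices. Repeat the experiment with matching shock-free sweeps in each field, both before and after the drug. Subtract them from the corresponding stimulated sweeps, divide by resting fluorescence and then integrate. Process independent shock-free sweeps identically. Fit your conductance only if the drug's effect clearly exceeds the areas those controls leave.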